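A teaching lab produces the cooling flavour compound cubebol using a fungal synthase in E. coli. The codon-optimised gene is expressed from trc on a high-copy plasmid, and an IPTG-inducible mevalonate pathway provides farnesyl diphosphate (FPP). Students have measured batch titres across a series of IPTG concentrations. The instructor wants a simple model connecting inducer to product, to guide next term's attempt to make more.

The telling detail is that one inducer controls both the making and the consumption of FPP. At dose i, write supply capacity as A(i) and synthase capacity as B(i). Sustained production cannot exceed the smaller of the two. Where A exceeds B, FPP accumulates and inhibits mevalonate kinase, pulling actual supply down towards B.

Changing i moves both capacities, so even the best dose may leave B limiting. That can happen with trc despite optimised codons and high copy number. Raising B relative to A calls for a different construct.

Therefore, give the synthase its own T7 promoter on a ColE1-type plasmid, use a DE3 host for the polymerase, and hold A moderate with lacUV5 on p15A. Repeat the dose series beside a trc control sharing that host and pathway, calculating titre as overlay concentration × surviving overlay volume / broth volume.

The gain ends when something else becomes limiting, so it might be threefold or slight. Evidence for predicting this enzyme's response is thin. Check the model by looking for more soluble synthase, less FPP and more cubebol together.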